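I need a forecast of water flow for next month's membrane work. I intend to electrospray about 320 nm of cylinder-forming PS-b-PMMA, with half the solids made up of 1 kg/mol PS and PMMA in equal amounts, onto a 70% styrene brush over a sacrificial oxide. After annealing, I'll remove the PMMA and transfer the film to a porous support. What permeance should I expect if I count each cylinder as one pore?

That count assumes the cylinders cross the film, and I should expect them to lie in its plane. The 70% styrene rule for upright cylinders belongs to neat copolymer. In electrosprayed films this thick, with about half very short homopolymer, well-ordered cylinders lie horizontally on essentially this brush. I would then have few direct channels, and probably far less flow than a straight-pore calculation gives. A high reading could just be a crack.

So the forecast has to wait for an orientation measurement.

First, I'll make the real blend on a spare substrate, with the intended thickness and anneal. I'll collect grazing-incidence X-ray scattering and look at a cleaved edge by SEM. I need cylinders running from one face to the other, which dots on the top surface would not prove.

Second, if they lie flat, I'll find out whether blending is responsible. It is possible but not established, and I don't want to abandon the formulation on a guess. I'll spray neat copolymer beside the 50% blend, with the same brush and thickness, and anneal them together until the neat film orders. That will probably take more heat and time than the blend needs.

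Third, I'll image the top and edge of both. If the neat cylinders stand while the blend's lie down, blending changes the preference. If both lie down, my surfaces or process already favor that, and leaving out homopolymer won't rescue the membrane. If both stand, the usual rule works under those conditions. A neat film that stays random inside gives me no answer. Temperature can itself change orientation, so I'll attach the conclusion to that anneal only.

Fourth, I'll try other brush compositions with the blend if necessary, checking each the same way.

I'll put the cross sections first on the schedule, and calculate permeance only for a recipe whose cylinders span the film.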